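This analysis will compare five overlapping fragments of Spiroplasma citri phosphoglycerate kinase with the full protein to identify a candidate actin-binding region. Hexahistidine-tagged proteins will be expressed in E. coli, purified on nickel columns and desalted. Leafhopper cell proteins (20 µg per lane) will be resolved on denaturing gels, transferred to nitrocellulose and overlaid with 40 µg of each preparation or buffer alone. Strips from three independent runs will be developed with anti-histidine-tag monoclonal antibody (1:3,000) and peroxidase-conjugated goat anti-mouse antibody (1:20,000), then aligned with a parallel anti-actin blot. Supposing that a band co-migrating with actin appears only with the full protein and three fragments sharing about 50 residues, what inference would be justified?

This result would justify naming the shared stretch of about 50 residues as the candidate actin-binding region of phosphoglycerate kinase under overlay conditions.

The inference rests on binding following that sequence across different constructs. All three fragments containing it bind, as does the full protein, while the other two fragments do not. A blank buffer-only strip excludes direct recognition of a leafhopper protein at that position by either antibody. The two negative fragments carry the same tag and come through the same purification, so the tag or a common E. coli contaminant is an unlikely source of the signal. Equal masses also supply more molecules of each fragment than of the full protein, so the negatives are not disadvantaged by the nominal dose. The pattern will be scored as presence or absence across the three runs, without ranking affinities from band intensity.

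Alignment with the anti-actin blot supports actin as the partner, although position alone cannot identify a protein. Because the target has been denatured, the assay also leaves binding to native filaments untested. These limits are appropriate to nominating a candidate, and neither alters where the overlap maps.

The region will therefore be reported by its residue boundaries and taken forward for testing with purified actin, using the isolated peptide to ask whether it is sufficient and a deletion construct to ask whether it is necessary.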